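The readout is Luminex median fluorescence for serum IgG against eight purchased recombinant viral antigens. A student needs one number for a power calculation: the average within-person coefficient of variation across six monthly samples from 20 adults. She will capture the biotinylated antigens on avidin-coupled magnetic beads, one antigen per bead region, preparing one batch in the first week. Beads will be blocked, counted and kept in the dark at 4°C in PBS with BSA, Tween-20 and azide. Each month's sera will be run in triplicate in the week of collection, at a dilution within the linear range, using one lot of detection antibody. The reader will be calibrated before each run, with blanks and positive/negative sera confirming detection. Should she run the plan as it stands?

The number should describe how much a person's IgG varies between months, so I need to see what else changes monthly. Detection antibody comes from one lot, the dilution is in the linear range, and triplicates reduce pipetting noise. Calibration covers the reader's optics, but says nothing about the antigen on the beads.

One bead batch removes coupling differences, yet that batch will be fresh at the first run and about five months old at the last. Darkness protects the dyes, azide prevents growth, and avidin holds biotin tightly. None of these ensures that eight different recombinant proteins stay folded and assembled in liquid at 4°C. Some could lose epitopes, and because sera are run as collected, bead age is completely confounded with sampling month.

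Would that be enough to matter? If a signal fell steadily by 25% over the six runs, a perfectly constant person would show a CV of about 11%. A true CV of 10% would then read as roughly 15%, about doubling the calculated sample size. I don't know the actual decay, but antiviral IgG is often steady enough for modest drift to compete with it. Averaging over 20 people won't remove a shared trend, and a positive serum used only to confirm detection could fade considerably and still pass.

I could correct against a quantitative reference serum, but different people recognise different epitopes, so their signals need not fall in proportion. IgG keeps well frozen, which makes storing the sera the simpler solution. The 360 sample wells fit on about five plates with controls, and the answer wasn't available before month six anyway.

So I would change the schedule. She should freeze aliquots at −80°C, prepare the beads after the final collection, and run everything within a few days, with each person's six samples on the same plate.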